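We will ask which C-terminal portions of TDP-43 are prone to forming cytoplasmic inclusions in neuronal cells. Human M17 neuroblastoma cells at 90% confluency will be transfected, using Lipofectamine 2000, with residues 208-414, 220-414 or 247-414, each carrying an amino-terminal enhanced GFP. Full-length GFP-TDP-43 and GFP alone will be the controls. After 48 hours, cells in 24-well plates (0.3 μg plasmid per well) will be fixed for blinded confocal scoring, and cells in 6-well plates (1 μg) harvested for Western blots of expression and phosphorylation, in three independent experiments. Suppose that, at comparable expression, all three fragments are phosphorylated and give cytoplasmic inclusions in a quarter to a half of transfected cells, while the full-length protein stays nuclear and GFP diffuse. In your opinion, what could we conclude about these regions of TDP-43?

Starting from the plasmid, each fragment is made without the nuclear localisation signal and amino-terminal domain, but with part of RRM2 and the whole low-complexity tail. It can therefore linger in the cytoplasm, where it may stay soluble, be degraded or assemble. Full-length protein is imported into the nucleus, so that comparison reflects location as well as intrinsic solubility.

Could the attached GFP be creating the inclusions? It could slow degradation, and it dimerises weakly, so it may influence the percentages. To overturn your reading, though, it would have to make an otherwise soluble sequence clump. EGFP folds well, stays diffuse alone and leaves full-length TDP-43 nuclear, whereas the tail is well known to self-associate without it. The tag is unlikely to be the main cause.

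Next, the protein has to reach your measurements. Fixation retains inclusions, but any cleaved, untagged fragment is invisible, and heavily burdened cells may detach. Both losses would tend to lower your count. At lysis, aggregates can be left in a discarded pellet, making a fragment look less abundant and less phosphorylated than it is, so blot whole-cell SDS lysates or include the urea-solubilised pellet. These losses could blur a ranking of the fragments, but would not create their shared contrast with the controls.

You could conclude that all three regions are prone to forming cytoplasmic inclusions and becoming phosphorylated when overexpressed as GFP fusions in M17 cells. Because they are nested, the simplest reading is that residues 247-414 are sufficient and 208-246 are dispensable. The experiment would not define the minimal segment, or show that phosphorylation causes aggregation or that the inclusions are toxic. Further deletions within 247-414 would be the natural next step.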